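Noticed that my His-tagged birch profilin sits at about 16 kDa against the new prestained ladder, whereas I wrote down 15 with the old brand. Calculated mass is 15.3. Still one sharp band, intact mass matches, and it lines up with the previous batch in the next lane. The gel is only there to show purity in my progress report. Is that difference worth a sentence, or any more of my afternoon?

No, it isn't worth either. Prestained ladders commonly differ by a kilodalton or so between brands because the attached dyes alter migration. Your intact mass matches and the band lines up with the previous batch, which are both better evidence than the marker.

Just name the ladder in the legend as usual and write something like, "Purified His-tagged birch profilin migrated as a single band on SDS-PAGE, and its identity was confirmed by intact mass analysis (calculated mass 15.3 kDa)." The gel can go into the report as it is.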